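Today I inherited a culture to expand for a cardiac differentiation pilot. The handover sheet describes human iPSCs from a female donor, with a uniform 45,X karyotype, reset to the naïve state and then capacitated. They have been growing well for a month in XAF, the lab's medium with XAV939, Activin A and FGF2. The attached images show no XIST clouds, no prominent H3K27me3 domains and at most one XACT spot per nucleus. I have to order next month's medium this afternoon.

I first ask whether anything here calls for a change. With a reset and capacitated XX line, I would choose E8, because the inactive X appears to erode faster in XAF despite the continued Wnt inhibition. The evidence for that is slim, but nuclei lacking both XIST and H3K27me3 domains would send me back to an early vial.

These cells are 45,X, though. Their single X has to stay active, and they have no second copy whose silencing could decay. The images are just what I should expect, including the lone XACT spot. Switching media would preserve nothing and would add a variable to the pilot.

I'll reorder XAF and keep the present feeding and passaging schedule. Before differentiating, I'll freeze backup vials and run our normal checks of identity, mycoplasma, karyotype and pluripotency markers. I'll also note that resetting erases most imprints, in case anyone later wants this line for parent-of-origin work. If the routine checks are clean, I'll start the cardiac pilot as soon as I have enough cells.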